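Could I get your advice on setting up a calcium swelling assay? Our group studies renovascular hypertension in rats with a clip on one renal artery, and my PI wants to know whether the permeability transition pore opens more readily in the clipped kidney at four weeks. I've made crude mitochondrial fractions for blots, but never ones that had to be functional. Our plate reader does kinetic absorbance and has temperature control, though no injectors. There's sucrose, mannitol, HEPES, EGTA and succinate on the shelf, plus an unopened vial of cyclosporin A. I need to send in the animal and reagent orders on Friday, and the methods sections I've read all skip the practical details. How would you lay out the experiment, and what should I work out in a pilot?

Compare clipped, contralateral and sham kidneys, budgeting eight rats per surgical group plus three for piloting. Confirm hypertension before harvest. Order fatty acid free BSA, KCl, phosphate, calcium chloride, rotenone and alamethicin.

Isolate cortex cold in mannitol, sucrose, HEPES, EGTA and BSA, spinning at 800 g, then 8,000 g. Wash and resuspend without EGTA or BSA, since carryover binds calcium. Use within four hours.

Read 0.5 mg/mL at 540 nm and 25 °C in 125 mM KCl, 10 mM HEPES (pH 7.4), 2 mM phosphate, 5 mM succinate and 1 µM rotenone. Add calcium by multichannel and follow for 30 minutes, comparing time to half-maximal swelling.

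Pilot 25 to 400 µM calcium for a submaximal dose that 1 µM cyclosporin delays, including calcium-free wells and alamethicin for maximal swelling.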